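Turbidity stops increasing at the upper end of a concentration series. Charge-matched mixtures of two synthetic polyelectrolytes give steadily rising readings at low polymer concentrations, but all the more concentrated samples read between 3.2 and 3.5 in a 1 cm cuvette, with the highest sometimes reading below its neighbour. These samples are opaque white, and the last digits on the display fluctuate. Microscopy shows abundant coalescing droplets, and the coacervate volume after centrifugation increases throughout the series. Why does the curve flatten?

The curve almost certainly flattens because the spectrophotometer has reached its limit. At readings of 3.2 to 3.5, only about 0.03 to 0.06% of the light reaches the detector, so stray light and repeatedly scattered light set a ceiling, while noise explains the flickering digits and reversed neighbours. The growing coacervate volume shows that phase separation is still increasing.

Remeasure in a 1 mm cuvette, which cuts the true attenuation roughly tenfold. If the upper samples now separate in order, that confirms the explanation. A shallow fill in a microplate also shortens the path, and a longer wavelength may help if the droplets are small. Aim for readings below about 1, use the same settings throughout, and read at a fixed time after identical mixing, because coalescence and settling change the signal. Avoid diluting the samples to bring them into range, since that can change both the phase equilibrium and the droplet size.

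If the highest concentrations remain opaque, report them as above range and use coacervate volume for that part of the series, ideally measured in narrow graduated tubes after identical spins. Turidbity depends on droplet size as well as number, so it is best for locating the onset of coacervation, while volume is the better measure of how much has formed.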